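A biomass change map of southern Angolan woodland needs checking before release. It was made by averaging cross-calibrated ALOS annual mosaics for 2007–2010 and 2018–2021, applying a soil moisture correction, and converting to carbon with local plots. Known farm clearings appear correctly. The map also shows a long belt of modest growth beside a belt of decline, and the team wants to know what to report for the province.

**Likely cause.** Overlay the acquisition-date layers. Belts that follow date boundaries probably reflect offsets between satellite paths. Wetter late acquisitions typically imitate growth, and wetter early ones imitate decline. Moisture correction can leave these belts, probably partly because the provider's adjustments have weakened their link with moisture. An equal-weight average keeps every bad acquisition in the result.

**Remedy.** Rebuild the composites with weights derived from the change data.

1. Resample linear power to one-hectare means. Calculate 100 × (late − early) / (early × years elapsed) for each of the 16 possible year pairs.

2. Set a window covering at least three or four paths, so that real clearing has little influence. Try 240 km across track and 90 km along it.

3. Partition each pair's map within the window by days separating the acquisitions. Each segment then represents one path combination.

4. Obtain each segment's first quartile, third quartile, and fraction of wooded pixels (above 10 Mg C/ha) with change greater than the median across all pairs.

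5. Flag the segment if any value is below the 10th or above the 90th percentile for that statistic, taken over all segments and pairs in the window.

6. Repeat in steps of one-third of the window's width or height. Exclude an area from a pair if more than half its windows flagged it.

7. Recompute each period's mean backscatter and date at full resolution, weighting years by their surviving pairs at each pixel.

8. Convert to biomass and divide the difference by the pixel's interval. Model weighted standard error against backscatter at stable sites, and propagate it together with calibration error.

**Verification.** The belts should weaken, stable sites should change little, and the farm clearings should persist. Try other windows and percentiles, since these defaults come from a single region. Consider omitting any year that is striped throughout.

**Limits.** Bias affecting a whole period remains invisible, and disturbances lasting a year or two may be missed. Exclude dense forest, because the signal saturates around 50–75 Mg C/ha.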